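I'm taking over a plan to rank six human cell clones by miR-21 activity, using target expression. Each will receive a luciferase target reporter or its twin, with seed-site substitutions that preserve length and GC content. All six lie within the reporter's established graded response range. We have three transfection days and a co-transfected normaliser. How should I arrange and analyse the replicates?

I'll be taking more output to mean less repressor. That can fail if repression has already dwindled to nothing, leaving unlike targets to differ for reasons of their own. This is probably why raised target sets in one expression profile, which tend to have long, GC-poor UTRs, don't mark detectably scarcer miRNAs than unshifted sets.

Neither ingredient is present here. Every clone lies where the reporter still responds, and the target is judged against its own matched twin.

I'll run all six clones with both reporters on each day, in triplicate wells. After normalising, I'll divide intact by mutant signal, treat days as the replicates, and read higher ratios as weaker miR-21 activity.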